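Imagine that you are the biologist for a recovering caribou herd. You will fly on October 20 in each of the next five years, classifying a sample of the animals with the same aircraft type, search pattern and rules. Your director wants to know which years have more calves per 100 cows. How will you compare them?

An autumn ratio can depend on when you fly. In Newfoundland caribou during population growth, surveys a month later average roughly 10 more calves per 100 cows. So if you were comparing October with November, you would need to ask how much the calendar contributed.

Now look at your schedule. Every flight falls on October 20. The timing contribution is the slope multiplied by the gap, and your gap is zero, whatever the slope. Go ahead and compare the observed ratios, with their ordinary sampling errors.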